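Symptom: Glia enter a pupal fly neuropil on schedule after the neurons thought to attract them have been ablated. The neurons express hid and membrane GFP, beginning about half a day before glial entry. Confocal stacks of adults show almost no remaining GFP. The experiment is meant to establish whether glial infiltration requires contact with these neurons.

Possible cause: The glia still met neuronal membrane. Removal by hid can take days, with around half the signal lingering two days after onset despite nearly empty adults. This estimate comes from one neuron type, so measure your own.

Remedy: Image ablated and control brains at the beginning, middle and end of infiltration. Normalize GFP to neuropil counterstain at matching positions. For each age, subtract the ablated-to-control ratio from one to obtain loss. Repeat with earlier drivers, because similar adult results can hide large developmental differences. Keep the driver giving the greatest loss during infiltration with normal layering.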